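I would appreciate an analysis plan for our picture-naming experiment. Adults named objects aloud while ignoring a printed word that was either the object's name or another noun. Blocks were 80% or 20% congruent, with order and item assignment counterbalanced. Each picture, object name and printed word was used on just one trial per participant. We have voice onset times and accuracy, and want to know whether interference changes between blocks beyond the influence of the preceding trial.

When a few distractors recur, each can retrieve the response from its last appearance several trials earlier. That can mimic a block-wide adjustment and calls for a response-match covariate. Evidence on how much it explains is mixed, so it needs checking in any design with recurring words. Your words appear on only one trial, however, which a duplicate count in the logs can confirm. There is no earlier occurrence to retrieve, and the usual analysis is appropriate.

Code current and previous congruency as ±0.5 from the full sequence. Remove block-opening trials, microphone failures, errors and trials following errors. Fit a multilevel model of naming latency with `cong * block_type + cong * prev_cong`, including participant and item random effects. Test whether block position moderates the congruency-by-block interaction, and examine first blocks separately if it does.

Report that interaction with its confidence interval. Less interference in the 20% block would support an adjustment extending beyond the preceding trial, since participants had no repeated word-response pairings to retrieve or learn.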